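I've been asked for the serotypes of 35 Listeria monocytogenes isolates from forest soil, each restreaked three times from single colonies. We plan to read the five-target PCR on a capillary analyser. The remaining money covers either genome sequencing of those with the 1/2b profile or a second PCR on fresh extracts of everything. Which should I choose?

Mixed cultures are the usual worry, but three restreaks should deal with those. What bothers me is reading identity from a stand-in among little-studied organisms, where it may mark something else as well. Release of the protein Cdc14 normally signals chromosome separation in yeast meiosis, yet in certain checkpoint mutants it often comes earlier, for unknown reasons. My peaks could similarly mean more than one thing, swelling the 1/2b count.

It is known that prs plus LMOf2365_2059 alone also appears in a 4b clone lacking LMOf2365_1900, and in 1/2a strains that lost lmo0737 while gaining LMOf2365_2059. Both turn up in surface water, so I suspect soil too. Fresh extracts would contain the same genes. I'll choose sequencing, and enter those serotypes only after clustering the core genomes with known references, disregarding the software's PCR-serogroup call.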